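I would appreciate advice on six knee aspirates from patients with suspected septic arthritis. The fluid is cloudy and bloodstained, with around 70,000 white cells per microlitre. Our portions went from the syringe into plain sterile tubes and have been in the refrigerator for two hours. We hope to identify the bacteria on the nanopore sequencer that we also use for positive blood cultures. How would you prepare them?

Go ahead with the usual host depletion. That step is a poor bargain for positive blood culture broth, where bacterial growth has reduced the possible gain to roughly 1.6-fold and impure extracts can wreck a flow cell. Your fluid went directly into the refrigerator, so nothing has enriched its bacteria, and white cells will supply almost all the DNA. At 99% host, the theoretical gain is 1/(1−0.99), or a hundredfold.

Deplete the aspirates while they are fresh, include a blank, and extract. Verify purity before loading, then filter out the remaining human reads.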